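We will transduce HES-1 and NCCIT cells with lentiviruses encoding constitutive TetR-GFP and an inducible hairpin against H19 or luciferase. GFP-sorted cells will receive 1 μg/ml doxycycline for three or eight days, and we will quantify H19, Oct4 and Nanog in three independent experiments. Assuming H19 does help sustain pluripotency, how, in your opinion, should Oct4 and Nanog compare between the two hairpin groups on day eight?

Oct4 and Nanog should both be lower with the H19 hairpin than with the luciferase hairpin on day eight, in both HES-1 and NCCIT cells.

Doxycycline releases TetR repression of the hairpin, and H19 should fall over the first few days. If H19 helps sustain pluripotency, its loss will weaken the network in which Oct4 and Nanog reinforce each other's expression. Eight days allows several divisions and ample turnover of both transcripts and proteins, so the difference will probably be clearer than on day three. Expect a partial decline, since H19 would be one support among several. Its size will depend on knockdown efficiency and may differ between the embryonic stem cells and the carcinoma line.

One might wonder whether transduction itself pushes the cells towards differentiation. However, both groups carry the same backbone, express TetR-GFP, and undergo the same sorting and doxycycline treatment, so any such effect would shift their shared baseline. To hide the difference, it would have to strip away most Oct4 and Nanog expression before induction. That is unlikely, as human pluripotent cells routinely remain undifferentiated after lentiviral transduction.

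The luciferase group is therefore the right reference. Normalise to stable reference transcripts and compare the hairpins within each line and experiment, expecting the controls to retain high Oct4 and Nanog while both decline following H19 knockdown.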